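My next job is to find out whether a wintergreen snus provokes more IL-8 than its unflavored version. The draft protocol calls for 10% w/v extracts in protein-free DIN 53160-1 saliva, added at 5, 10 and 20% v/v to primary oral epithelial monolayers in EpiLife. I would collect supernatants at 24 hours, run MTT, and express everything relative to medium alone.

As drafted, saliva quadruples from the lowest dose to the highest. That alone gives these cells a rising IL-8 curve, up to something like 15-fold, with healthy MTT values. The reason is unresolved, but the background could easily bury a flavor difference.

EpiOral is my preference, because even neat saliva doesn't consistently raise its IL-8 over buffer. I'd pilot 20–100% apical saliva with buffer and air controls. For monolayers, I need blanks at 5, 10, 15 and 20% against medium. Both pilots get IL-8, MTT and a known inducer in the presence and absence of saliva.

If cost keeps me in monolayers and the blank responds, I'll first try less saliva or extraction in EpiLife. Neither is a proven remedy, so I'd remeasure. Stronger extracts would need a nicotine assay, since I should expect to miss about a third at 30% w/v, against a sixth at 10%.

I'll request tissues and let the pilots decide recipe, percentage and model together. Then I'll top up every dose to the same saliva content, compare it with that blank, and report the blank too.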